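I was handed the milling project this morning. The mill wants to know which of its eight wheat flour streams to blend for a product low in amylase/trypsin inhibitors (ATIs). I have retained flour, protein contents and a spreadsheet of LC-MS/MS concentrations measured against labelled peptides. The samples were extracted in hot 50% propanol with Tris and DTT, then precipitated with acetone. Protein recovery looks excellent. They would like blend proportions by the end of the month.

A blend is a weighted average, so my answer depends entirely on those concentrations. Does the protein recovery vouch for them? It cannot, because it mostly reflects gluten, and the salt-soluble ATIs are only a few percent of the protein. I should expect this preparation to give less ATI than mild bicarbonate, particularly less 0.19, 0.53 and amylase/subtilisin inhibitor (WASI), with no bonus in CM types. The labelled peptides handle ion suppression but cannot account for protein lost beforehand.

Could I scale the spreadsheet up? No general factor exists, and streams with different ATI profiles would be off by different amounts. I need to go back to the flour.

1. I will extract 50 mg of each stream twice, using 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, for 30 minutes at room temperature each time.
2. I will vacuum-dry the combined supernatants, take them up in equal volumes of Tris (pH 8.5) and 1-propanol, and spike in the labelled peptides.
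3. After reducing, alkylating and drying, I will leave them overnight with trypsin.
4. Since wheat databases are redundant, I will inspect peptide specificity myself. With absolute calibration, I can get 0.19 by taking moles of a 0.53-specific peptide from moles of shared peptides. Otherwise I need unique peptides for both.
5. I will multiply whole-extract nanomoles by mass in kDa and divide by milligrams of flour to get mg/g. The streams differ in protein, so I will report ATI per protein too.

Laboratories do not all agree about these extractions, so I will run three contrasting streams both ways in replicate and compare every inhibitor. Assaying the acetone supernatant and re-extracting the residue should help locate losses. Durum, with little or no 0.19, will flag misidentification. Then I can calculate the blend, noting that even bicarbonate may leave some ATI behind.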